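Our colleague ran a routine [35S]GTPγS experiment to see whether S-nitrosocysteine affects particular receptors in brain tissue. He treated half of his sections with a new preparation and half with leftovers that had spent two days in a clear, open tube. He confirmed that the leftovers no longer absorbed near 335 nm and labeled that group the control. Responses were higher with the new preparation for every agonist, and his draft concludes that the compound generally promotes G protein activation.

Repeat the experiment with untreated and pH-matched vehicle sections, and analyze the leftovers as a treatment in their own right. S-nitrosocysteine aged in light and air can suppress nearly all receptor-stimulated binding. Against such a baseline, even a partly inhibited response looks enhanced. Fresh donor is normally selective, increasing muscarinic responses and decreasing those of P2Y12 and lysophosphatidic acid receptors. His absorbance check established that the donor had disappeared, but could not show whether the remainder was active.

First, he should combine equal volumes of 100 mM thiol, 100 mM sodium nitrite and 150 mM HCl just before use. The mixture needs ten minutes in darkness, neutralization with 1.5 volumes of 100 mM NaOH, and a concentration check near 335 nm.

Second, he should expose sections to 0.5–1 mM donor during an hour of GDP loading, shielded from light, with 1 mM EDTA and without dithiothreitol.

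Third, every condition needs agonist-free sections, because fresh donor can elevate basal binding. The value to report is 100 × (treated agonist − treated basal) / (untreated agonist − untreated basal).

Fourth, he should check that the fresh effects vanish when 1 mM dithiothreitol or reduced glutathione is present during labeling.

Fifth, he should test fresh S-nitrosoglutathione alongside nitroprusside and 8-bromo-cGMP. Reversible changes unique to S-nitrosothiols would point to S-nitrosylation, though they would not eliminate S-thiolation.

Finally, the decisive check on his draft is to compare the leftovers with untreated and vehicle sections across the receptor panel, including adenosine A1, which fresh donor hardly changes. If all responses collapse, the stock is interfering nonspecifically. If they are intact, he may keep it as a control.

This concern rests on qualitative evidence for one donor aged one way. Decomposition products are suspected but unidentified, and he should not assume that thiols reverse their effect or that other donors behave alike.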